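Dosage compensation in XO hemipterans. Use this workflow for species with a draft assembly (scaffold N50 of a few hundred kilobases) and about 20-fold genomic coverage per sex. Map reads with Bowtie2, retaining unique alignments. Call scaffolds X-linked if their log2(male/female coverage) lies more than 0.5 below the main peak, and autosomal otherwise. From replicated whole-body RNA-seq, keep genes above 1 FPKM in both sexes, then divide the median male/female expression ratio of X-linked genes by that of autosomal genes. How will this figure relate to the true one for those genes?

XO males carry one X and females two, so X-linked scaffolds should sit one log2 unit below the autosomal peak, with the cutoff halfway between. Scaffolds of intermediate coverage could be misassigned, which would pull the two expression medians together and make compensation look more complete. To matter, however, they would have to carry a substantial share of the genes in either class.

At 20-fold coverage, a 100 kb scaffold collects on the order of ten thousand reads or more, so counting noise is only a few hundredths of a log2 unit. Even with additional mapping variation, the peaks should be well separated. Ambiguous scaffolds will mostly be short or repetitive and hold few expressed genes, and medians shift little when a few genes are misplaced. Dividing by the autosomal median also cancels any overall scaling difference between the sexes' libraries.

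The figure should therefore closely match the true whole-body value for the retained genes: near 1 if X expression is equalised between sexes, near 0.5 if it simply follows copy number, and intermediate for partial compensation.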